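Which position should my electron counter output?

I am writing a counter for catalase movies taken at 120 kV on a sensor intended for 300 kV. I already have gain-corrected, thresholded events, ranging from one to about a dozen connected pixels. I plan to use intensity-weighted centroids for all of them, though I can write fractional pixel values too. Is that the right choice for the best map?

Best answer: Use sub-pixel centroids only below about five pixels. For anything larger, including five, write 1/N into each of the event's N pixels.

Big events have faint tails, probably from backscatter, that drag the centroid off the entry point. Their brightest pixel clearly beats it, but uniform sharing wins because badly located electrons then contribute less high-frequency noise.

Support comes from just one detector model. Verify the cutoff and ranking by comparing half-map Fourier shell correlations for each event size, with equal counts and unchanged particles and alignments.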